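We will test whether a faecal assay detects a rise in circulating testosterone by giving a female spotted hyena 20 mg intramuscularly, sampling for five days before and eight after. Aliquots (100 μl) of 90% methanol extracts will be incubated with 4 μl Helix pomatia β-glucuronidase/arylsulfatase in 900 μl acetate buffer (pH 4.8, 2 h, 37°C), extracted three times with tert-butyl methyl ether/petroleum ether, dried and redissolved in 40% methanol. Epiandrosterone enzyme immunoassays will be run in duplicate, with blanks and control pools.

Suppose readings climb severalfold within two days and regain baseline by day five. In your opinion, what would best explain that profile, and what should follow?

The timing fits the route that injected testosterone should take. It is absorbed from muscle, metabolised in the liver, partly to 17-oxo steroids such as epiandrosterone, and passed through bile into faeces after roughly a day or two. A 20 mg dose should far exceed a female's daily testosterone production, so a severalfold peak followed by clearance is reasonable.

Could the stress of injection produce the same peak through adrenal steroids? A brief handling response would have to yield enough cross-reacting material to rival milligrams of a direct precursor of the assay's target, which makes it an unlikely main source. The crude Helix pomatia preparation is also a poor explanation. It can contribute background or convert some steroids, but every sample receives the same treatment, so it would not create a rise and fall timed to the injection. Five days of baseline, the return to that level and stable control pools would together argue strongly against ordinary fluctuation or assay drift.

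The profile is best explained by excretion of metabolites of the injected testosterone, and it shows that the assay detects such a rise in this animal. Report the lag, peak-to-baseline ratio and recovery time, keep the same sample preparation, and move on to natural differences in more animals, such as adult versus juvenile males.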